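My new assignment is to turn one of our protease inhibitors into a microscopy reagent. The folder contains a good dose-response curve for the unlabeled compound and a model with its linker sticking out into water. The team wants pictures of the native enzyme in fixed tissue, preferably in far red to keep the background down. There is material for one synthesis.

I need to secure binding before worrying about background. The dye will be half my ligand, and even on that linker it could change potency a hundredfold. An Alexa647 version might stain live overexpressing cells yet show nothing after fixation.

I will spend the material on the sulfonated rhodamine Alexa488. This is only a starting bet borrowed from BACE1 probes, so I will measure its potency beside the parent's, including probe-only blanks. Then I will test our actual fixed tissue and check that preincubating with about 2 µM unlabeled inhibitor erases the signal.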